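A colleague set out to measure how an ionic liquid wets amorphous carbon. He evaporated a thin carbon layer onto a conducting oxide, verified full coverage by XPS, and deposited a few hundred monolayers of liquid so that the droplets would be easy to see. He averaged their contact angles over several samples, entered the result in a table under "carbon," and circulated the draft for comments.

Verifying a coating and then dosing it is customary, but it overlooks that the liquid can strip the carbon back. His droplets may be sitting on oxide. As a rough guide, 20 nm of carbon on indium tin oxide can open by 200 monolayers, or 100 with some liquids. He should examine the dosed samples between droplets by high-magnification SEM for oxide grains and retracted carbon, then lower the dose to find his own limit. Only angles from doses that leave the coating whole, measured away from its edges, belong under "carbon."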